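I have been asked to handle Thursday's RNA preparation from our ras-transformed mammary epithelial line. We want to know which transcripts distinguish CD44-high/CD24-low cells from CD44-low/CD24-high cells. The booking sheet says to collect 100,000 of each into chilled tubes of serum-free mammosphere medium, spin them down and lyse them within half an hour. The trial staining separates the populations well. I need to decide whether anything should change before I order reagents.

These cells are lysed within half an hour, so they never attach or grow. Mammosphere medium would worry me during expansion on plastic, where stem-like cells can produce CD24-high epithelial progeny within a fortnight and non-stem cells die. That job would call for supplemented medium with 10% serum, and a pilot, since experience varies between labs. A short wait in a cold tube allows no such outgrowth. I will follow the sheet as written, check purity and viability on an aliquot as always, and lyse both fractions promptly.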